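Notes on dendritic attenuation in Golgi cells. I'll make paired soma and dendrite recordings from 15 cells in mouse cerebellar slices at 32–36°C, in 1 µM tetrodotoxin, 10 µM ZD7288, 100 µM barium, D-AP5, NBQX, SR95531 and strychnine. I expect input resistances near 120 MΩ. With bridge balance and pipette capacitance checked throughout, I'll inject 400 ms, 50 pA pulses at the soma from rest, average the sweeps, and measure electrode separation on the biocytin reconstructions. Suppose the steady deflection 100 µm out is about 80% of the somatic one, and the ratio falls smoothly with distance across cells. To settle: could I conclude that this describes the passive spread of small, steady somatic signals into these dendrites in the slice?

Let's imagine that our 80% turns out to be misleading despite good bridge balance and clean traces. What could we have missed?

One candidate is a voltage-gated conductance that survives the cocktail, since calcium channels and several potassium channels remain available. But 50 pA across 120 MΩ gives only 6 mV at the soma, and about 4.8 mV at the dendritic site. To change the interpretation, those channels would have to alter their current over that small range by a substantial fraction of the injected current. Near rest, with sodium channels, HCN channels and inward rectifiers blocked, that is unlikely. Channels that stay steadily open simply count as leak. Seeing the response scale at half amplitude and mirror with reversed polarity would be an easy confirmation.

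Next we might suspect the somatic electrode, because it both passes current and reports voltage. An uncorrected 3 MΩ would add 0.15 mV, moving the ratio by about two percentage points. To manufacture the whole drop, we would need roughly 25 MΩ of error, which our checks would reveal. The dendritic electrode passes no current, so it has no equivalent error.

Finally, Golgi cell dendrites carry gap junctions, and none of our drugs closes them. Current escaping into neighbours could account for an appreciable share of the attenuation. However, these junctions are essentially ohmic over a few millivolts, and they are part of the load that a dendrite really has in the slice. They would mislead us if we converted the ratio into an isolated cell's membrane resistance or axial resistivity, but our claim makes no such conversion.

So yes, we can conclude that small, steady somatic signals spread passively with about 20% loss at 100 µm under these recording conditions. That describes the cells as they sit in the slice, with their electrical coupling intact.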